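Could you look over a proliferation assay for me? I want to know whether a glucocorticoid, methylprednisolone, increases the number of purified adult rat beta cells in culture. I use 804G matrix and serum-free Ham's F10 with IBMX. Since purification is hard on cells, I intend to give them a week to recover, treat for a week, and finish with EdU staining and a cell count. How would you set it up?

I would cut the recovery period to one night. Your cells will survive a week of rest, but their ability to proliferate in response to this drug will be gone by day 6. You would get a negative answer for a compound that works. Here is the schedule I suggest.

1. The morning after plating, record live cell numbers and add 0.1–1 µM methylprednisolone. Give matching wells vehicle.
2. Feed every 72 hours with fresh medium containing the same treatment.
3. Include 10 µM EdU from day 11 to day 14.
4. On day 14, count live cells again, then fix and stain.

Your finishing date is unchanged. Cells kept on the steroid from the beginning still show elevated DNA synthesis at two weeks, and you should have around three cells for every two you started with.

Beginning on day 3 would also give you an EdU response, but the increase in cell number has been established only with treatment from the start of culture. Since number is your question, dose on day 1.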